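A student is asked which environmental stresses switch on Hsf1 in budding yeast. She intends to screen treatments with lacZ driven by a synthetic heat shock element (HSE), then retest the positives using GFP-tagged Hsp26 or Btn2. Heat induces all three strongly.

**What could her plan lose?**

It could lose starvation at screening and peroxide at retesting. HSE-lacZ can detect peroxide but barely report glucose starvation, while the tagged proteins can behave oppositely.

**What should she do instead?**

She should build both types, pilot each against every stress across doses and times, and calculate treated signal divided by matched mock. Any reproducible response is a candidate, to be checked by mutating that promoter's HSEs.

**Can she assume those same blind spots?**

No. Findings differ between laboratories, so she must check in her own wild type.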